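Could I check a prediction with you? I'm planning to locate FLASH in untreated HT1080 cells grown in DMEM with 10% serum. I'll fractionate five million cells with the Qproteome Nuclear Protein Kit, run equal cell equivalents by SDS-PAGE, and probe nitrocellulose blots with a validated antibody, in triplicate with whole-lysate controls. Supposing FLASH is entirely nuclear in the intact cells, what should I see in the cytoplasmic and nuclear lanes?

Let's imagine that we get the wrong location even though the antibody is specific, the whole lysate shows FLASH and all three repeats agree. Those controls establish that the protein is present and detectable, but they cannot see where it moves once we open the cells.

We would first suspect leakage during hypotonic swelling and detergent lysis. Small, freely soluble nuclear proteins can escape at this stage. FLASH, however, is roughly 220 kDa and is concentrated in histone locus bodies, so it is a poor candidate for rapid escape. To reverse our reading, we would need to lose a large share of it, which would probably take widespread nuclear rupture. That is unlikely with untreated cells handled cold and promptly. Carryover in the other direction cannot create a false signal under our assumption, because there is no cytoplasmic FLASH to carry over. We can check the separation by probing for tubulin, lamin and a soluble nuclear protein.

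Next, we might suspect that FLASH stayed in the pellet after nuclear extraction. For a protein in nuclear bodies, some retention is plausible, and it would weaken the soluble nuclear band without producing a cytoplasmic one. The kit provides for extracting the insoluble nuclear material, so we should run that fraction too. Because we are loading equal cell equivalents, any substantial loss will show up as fractions that fail to add up to the matching whole lysate.

We should therefore see a high-molecular-weight FLASH band in the nuclear lane, at the same position as in the whole lysate, and little or nothing in the cytoplasmic lane. The nuclear signal, including any in the insoluble fraction, should account for roughly all of the input. A faint cytoplasmic trace would be compatible with slight leakage and would not by itself establish a cytoplasmic pool.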